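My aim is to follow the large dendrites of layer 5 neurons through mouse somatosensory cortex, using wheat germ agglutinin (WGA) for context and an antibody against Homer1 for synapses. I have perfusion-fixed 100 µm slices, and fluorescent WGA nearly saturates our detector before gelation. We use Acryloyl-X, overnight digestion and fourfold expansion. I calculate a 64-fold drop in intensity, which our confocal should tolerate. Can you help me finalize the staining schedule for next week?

Your calculation assumes complete retention. The actual intensity is the starting value times R/64, where R is the fraction retained. Acryloyl-X needs amines, so R is probably low for lysine-poor WGA. Your Homer1 signal cannot tell you its value.

I would switch reagents now and begin with this provisional schedule.

On Monday, permeabilize mildly and leave immunolabeled slices in biotinylated WGA at 10 µg/mL. On Tuesday, wash extensively and move them into acrylamide-modified streptavidin at 20 µg/mL, keeping free biotin away. Its acrylamide groups will lock the pattern into the gel independently of WGA. On Wednesday, wash and start Acryloyl-X. On Thursday, gel and digest. On Friday, clear out the protease and add 1 µM biotin-coupled fluorophore overnight, then wash and expand.

Since other laboratories have had variable success, include one slice with your current conjugate and one without WGA, and choose settings after expansion. Cut thinner if the middle is faint, and try shorter digestion if the whole slice is. Major dendrites should be traceable, but the finest axons are unlikely to be.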